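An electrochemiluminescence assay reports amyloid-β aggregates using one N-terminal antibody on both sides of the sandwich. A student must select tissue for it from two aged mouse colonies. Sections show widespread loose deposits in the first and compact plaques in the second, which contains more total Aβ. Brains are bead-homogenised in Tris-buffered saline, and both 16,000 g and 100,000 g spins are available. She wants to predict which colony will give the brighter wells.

Start from what reaches the well. Let S be the assay-detectable concentration of aggregates that remain soluble at 100,000 g. Let D be the detectable deposit material, and f the fraction of it that homogenisation releases and 16,000 g leaves suspended. Approximately,

C16 = S + fD, and C100 = S.

Total Aβ mostly tracks deposits and says nothing about f. Compact cores should largely pellet, making f small. Loose deposits probably fragment readily, making f larger. Rapid aggregation can also lower S by consuming small oligomers.

The first colony therefore wins at 16,000 g whenever its advantage in fD exceeds its deficit in S. At 100,000 g, fD drops out and the ranking can reverse. She should favour loose deposits for the slower spin and the compact-plaque colony for the faster one.

This mechanism is plausible but unproven. To check the prediction, she should split each 16,000 g supernatant, ultracentrifuge one part, and assay both in dilution series. Subtraction gives the sedimentable share, (C16 − C100)/C16 = 1 − C100/C16. A high share means the brightness mainly reflects large material.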